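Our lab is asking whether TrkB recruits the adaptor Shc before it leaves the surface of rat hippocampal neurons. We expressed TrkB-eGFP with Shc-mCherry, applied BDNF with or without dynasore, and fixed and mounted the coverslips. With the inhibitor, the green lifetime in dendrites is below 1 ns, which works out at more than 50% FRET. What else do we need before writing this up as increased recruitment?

First rule out dynasore's own fluorescence. The drug can linger in mountant even after permeabilisation, borohydride and washing, and its fast decay resembles strong FRET. Normalising to treated donor-only neurons fails because its photon share differs between cells.

Evidence is limited, so check directly: process empty coverslips, untransfected neurons and donor-only neurons with and without drug, then compare raw green and red images. Diffuse glow or shortened donor-only lifetimes call for another blocker, such as dominant-negative dynamin. Also measure acceptor anisotropy with polarised donor excitation. Recruitment should decrease it, while an increase suggests immobilised drug.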